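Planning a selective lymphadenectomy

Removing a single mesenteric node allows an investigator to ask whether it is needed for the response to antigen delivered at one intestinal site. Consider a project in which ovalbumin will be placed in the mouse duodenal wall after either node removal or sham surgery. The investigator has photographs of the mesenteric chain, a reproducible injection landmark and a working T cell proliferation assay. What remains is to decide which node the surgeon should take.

The operation is interpretable only if the excised node drains the antigen site. Establish that connection in separate animals, giving most attention to the tracer.

Black Chinese calligraphy ink is suitable because it remains local and also reaches the node within seconds. Evans blue and Chicago blue at 2% drain within minutes, but their spread along gut, vessels and nodes could lead the surgeon to remove too much. India ink and graphite suspension remain at the injection site without visible drainage and so identify no target. A shared carbon pigment does not make these materials equivalent to calligraphy ink.

1. Test the ink in the ileum of an anesthetized mouse. AMI is a working brand. Begin with it as supplied, since no best dilution is known, and require a compact deposit with darkening of a lymphatic and node within a minute.
2. In the mapping animal, expose the duodenum and nodes, and begin recording.
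3. Advance a 29G needle horizontally, bevel up, and deliver 10 µl. A small subserosal pocket shows that the lumen has been avoided.
4. Trace the darkened vessel to its node and take a photograph at one minute.
5. If well-formed pockets fail to drain, replace the ink before questioning the technique or anatomy.
6. Compare with the expected pattern. Counting the four small-intestinal nodes from the proximal end, the duodenum drains to the first, whereas the upper jejunum drains to the first and second.
7. Confirm the target by injecting fluorescent antigen at the same landmark in other mice. After 24 hours, flow cytometry should find labeled dendritic cells only in the mapped node. Process nodes individually, because pooling can weaken the signal roughly fourfold.

The preference for calligraphy ink comes from qualitative observations in mouse intestinal subserosa with one brand of each ink. The initial test should therefore precede any commitment to surgery.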